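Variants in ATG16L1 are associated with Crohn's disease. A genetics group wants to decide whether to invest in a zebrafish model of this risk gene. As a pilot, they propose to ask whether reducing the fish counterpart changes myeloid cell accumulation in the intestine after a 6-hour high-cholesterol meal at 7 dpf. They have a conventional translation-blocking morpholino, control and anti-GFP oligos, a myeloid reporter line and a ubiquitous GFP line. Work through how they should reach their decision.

Question 1. How should they deliver the morpholino, and why?

They should add it to the water. Oligo injected into eggs is wearing off after about 5 dpf, so a normal response on day 7 could simply reflect recovered expression. Although morpholinos cross membranes poorly, plain oligo in the water gives partial knockdown in the larval gut without gavage or a conjugate. With ASC or IL-1β as the target, that is enough to prevent myeloid accumulation after this meal.

They should immerse 6 dpf reporter larvae in 20 µM morpholino for 24 hours and keep it present during the 6-hour meal. Siblings receive matched control oligo on the same schedule. Each treatment should include larvae on control food, and intestinal myeloid cells should be counted blind. Existing protein has to decay, so a stable protein needs a longer soak. Forty-eight hours, which partially lowers GFP, is a starting point to adjust, with the meal moved to 8 dpf.

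Question 2. How can they tell that active oligo is reaching the gut?

They should soak ubiquitously GFP-expressing siblings from 6 dpf for 48 hours in 20 µM anti-GFP or control morpholino. Neither oligo should carry fluorescein, whose signal overlaps with GFP. Someone unaware of the treatments then compares intestinal fluorescence. A dimmer gut with the anti-GFP oligo demonstrates delivery. Measuring atg16l1 mRNA would be a poor substitute, because a translation blocker can work without lowering its transcript.

Question 3. What should each outcome mean for the investment?

A response that differs from that of control siblings suggests a role for the gene and supports building the model. An unchanged response does not clear the gene, since knockdown is partial and efficacy against this particular target isn't established. The group should therefore run the soaking pilot first, pursue any clear effect, and make a null mutant if they need to know what complete loss does.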